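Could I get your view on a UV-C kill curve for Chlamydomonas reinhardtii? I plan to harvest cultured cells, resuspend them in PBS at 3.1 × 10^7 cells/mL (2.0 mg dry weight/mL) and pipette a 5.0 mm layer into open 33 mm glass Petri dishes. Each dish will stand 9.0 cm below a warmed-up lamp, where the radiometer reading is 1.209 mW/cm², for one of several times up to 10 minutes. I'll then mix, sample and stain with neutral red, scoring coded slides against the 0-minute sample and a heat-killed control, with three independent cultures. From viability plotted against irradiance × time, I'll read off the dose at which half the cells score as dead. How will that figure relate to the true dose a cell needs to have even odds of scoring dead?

Your figure will overestimate the true dose, probably severalfold or more. I wondered whether the cells would shade each other enough to matter. A 5 mm layer holds about 1.5 × 10^7 cells per cm², and at roughly 7 μm across, that is about six cells in any light path, each absorbing UV-C strongly. Those near the bottom will therefore get only a small fraction of the radiometer reading. Swimming may even out exposure, but the average stays far below nominal, and mixing afterwards just pools exposed and sheltered cells. I'd dilute roughly fiftyfold, stir during exposure, measure absorbance at 254 nm to correct for the remaining attenuation, and add shorter times.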